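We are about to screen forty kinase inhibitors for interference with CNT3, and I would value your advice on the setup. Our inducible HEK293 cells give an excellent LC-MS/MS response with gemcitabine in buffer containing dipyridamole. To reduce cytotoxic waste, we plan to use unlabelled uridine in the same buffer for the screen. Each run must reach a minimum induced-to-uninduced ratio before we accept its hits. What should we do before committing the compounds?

Choose your ENT inhibitor again, because success with gemcitabine does not transfer to uridine. Gemcitabine has essentially no cellular background, whereas your instrument will count the cells' own uridine. Under dipyridamole, uridine controls can rise proportionally much more than induced cells, so sound runs could fail your acceptance rule. Blocked efflux may be responsible, but that is untested.

Pilot 10 µM uridine for 10 minutes in induced and uninduced triplicates under three conditions: no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole. Include substrate-free dishes for each, and watch for an inhibitor-dependent rise in them. Keep those values out of the ratio calculation, as subtraction makes it erratic.

Take forward the best ratio, regardless of which signal is tallest. Nitrobenzylthioinosine, which blocks ENT1, is the likely choice, though support is limited to one cell system. Derive a fresh acceptance limit from your own good runs.

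Then score compounds against vehicle by clearance, (induced rate − uninduced rate)/uridine concentration, while uptake is linear.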